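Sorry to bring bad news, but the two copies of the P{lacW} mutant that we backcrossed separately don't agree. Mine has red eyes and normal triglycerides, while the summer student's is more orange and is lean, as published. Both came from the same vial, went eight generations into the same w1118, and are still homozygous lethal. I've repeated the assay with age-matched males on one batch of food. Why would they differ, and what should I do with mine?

Most likely the original stock carried two P{lacW} insertions, and the backcrosses separated them. Mini-white eye colour depends on insertion site and copy number, so a darker insertion can mask the intended one until they recombine apart. Your redder line may have lost the published allele, particularly if you picked the darkest-eyed females each generation. Both being lethal doesn't show that they have the same lethal, since each insertion can be lethal on its own.

The next possibility is that a stray fly brought another w+ chromosome into your crosses. Alternatively, both lines have the right insertion, but yours has an extra one, and the leanness comes from a linked variant that only the student's retained. That would matter for the published result, and shade alone can't identify the right line, so don't assume yours is the wrong one yet.

I'd keep both, pause experiments on yours, and do the following.

1. Run junction PCR for the published insertion, with one primer in the P element end and one in the flanking DNA, alongside a reaction internal to the element and a genomic control. Include both lines, the original stock and w1118. An internal product without the junction means you've lost it and have an insertion elsewhere.
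2. Cross the two balanced lines together, and each to a deficiency for the region. Non-balancer adults from the intercross mean that the lethals are different, and the deficiency shows which maps to the right place.
3. Cross your females to w1118 and compare sons of the same age. Two shades of pigmented eye suggest more than one insertion, although tightly linked or similarly coloured ones can be missed.
4. If yours lacks the junction or seems to have an extra copy, map it by inverse or splinkerette PCR.

If yours has lost the published insertion, use the student's once verified. Relabel yours and keep it as an extra control, though not as a wild type, since its insertion may have effects of its own. For an independent copy, backcross again from the original with single-female lines of every shade, including the palest, genotyping the founders after they've bred. Continue with junction-positive lines until carriers give only one pigmented shade, then genotype again.

If both carry the published insertion, test whether leanness really belongs to it, using a precise excision, a rescue construct or a second allele. Measure triglyceride per unit protein against non-carrier brothers from the same vials, which controls for both crowding and most of the background.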